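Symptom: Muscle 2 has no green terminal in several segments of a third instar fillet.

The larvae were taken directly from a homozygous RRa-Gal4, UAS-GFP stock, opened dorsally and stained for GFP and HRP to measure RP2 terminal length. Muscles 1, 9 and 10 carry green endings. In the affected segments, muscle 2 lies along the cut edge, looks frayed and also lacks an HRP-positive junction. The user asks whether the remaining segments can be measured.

Likely cause: The dissection damaged muscle 2. RP2 labeling can disappear in third instars carrying just one copy of this driver chromosome, leaving intact terminals that stain for HRP but lack GFP. Reports of that effect are mixed, so check by staining whenever you outcross. These larvae have two copies, however, and the endings on muscles 9 and 10 show that RP2 is labeled.

Action: Exclude the damaged hemisegments and measure the intact ones as usual. Keep future cuts on the dorsal midline, between the tracheal trunks. No new cross is needed.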